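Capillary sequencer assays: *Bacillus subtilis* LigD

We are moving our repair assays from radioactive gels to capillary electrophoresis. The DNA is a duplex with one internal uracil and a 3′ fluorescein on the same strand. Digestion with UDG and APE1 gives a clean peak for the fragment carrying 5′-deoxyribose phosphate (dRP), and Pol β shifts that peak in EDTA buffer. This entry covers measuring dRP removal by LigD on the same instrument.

Give LigD Mn²⁺ and the templated nucleotide. The digest leaves a one-nucleotide gap, and LigD, unlike Pol β, releases dRP detectably only once that gap is filled. Cleavage needs no metal, but filling does.

1. Replace the EDTA with about 0.6 mM MnCl₂, because excess chelator blocks synthesis.
2. Compare no nucleotide, 10 µM templated dNTP and 10 µM templated NTP to reveal dependence on filling. Avoid ddNTP, which is inserted poorly.
3. For metal-free measurements, anneal two abutting strands on a template, giving the labelled downstream strand an extra, unpaired, 5′-phosphorylated deoxyuridine. UDG alone leaves a dangling dRP with nothing to fill.
4. Start with 60 nM enzyme for 30 minutes at 30°C, then titrate, since these conditions suit radiolabelled DNA.
5. Add fresh NaBH₄ to 100 mM on ice to preserve remaining dRP, and desalt for clean injection.
6. Sum the 5′-phosphate, adenylated and ligated peaks, since LigD can seal without added ATP. Divide by that sum plus remaining dRP, correcting for spontaneous loss and uncut DNA with no-enzyme runs.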